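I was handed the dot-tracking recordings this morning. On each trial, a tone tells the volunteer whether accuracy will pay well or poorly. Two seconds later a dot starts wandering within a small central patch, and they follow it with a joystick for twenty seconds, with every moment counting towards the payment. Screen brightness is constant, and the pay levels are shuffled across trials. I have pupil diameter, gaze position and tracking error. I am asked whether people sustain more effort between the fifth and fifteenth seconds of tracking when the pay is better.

My default would be mean pupil diameter against a pre-cue baseline, and its known weakness is that it can miss a brief burst of preparation. When people get ready just before a predictable target, the pupil has too little time to show the difference in size. For that question I would fit the dilation slope from around 700 ms before the target to 300 ms after it.

I do have a reward cue and a fixed wait here. However, the interval I have been asked about starts five seconds into continuous work and lasts another ten. The pupil's delay is short by comparison, so a sustained difference in effort will have had ample time to appear in diameter. A slope around movement onset would tell me about getting ready, and a slope during steady tracking could be flat in both conditions despite different levels. I will use the ordinary mean.

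1. I will mark blinks and signal losses, interpolate short gaps, and reject badly affected trials by a rule set before looking at pay.
2. I will take each trial's baseline as the mean diameter in the 500 ms before the tone.
3. I will average diameter from 5 to 15 seconds after the dot starts moving and subtract that baseline.
4. I will average these values for each volunteer at each pay level.
5. I will run a paired comparison and report the mean difference with its confidence interval.

I also want to plot the full traces and make sure that baselines, missing data and gaze position are comparable between conditions. Gaze matters because looking in a different direction can change the apparent diameter. Slow drift may add noise, but shuffling the pay levels should keep it from favouring either one.

If better pay brings both larger pupils and smaller tracking errors, sustained effort will be a reasonable interpretation. I will still note that excitement about the money could contribute.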